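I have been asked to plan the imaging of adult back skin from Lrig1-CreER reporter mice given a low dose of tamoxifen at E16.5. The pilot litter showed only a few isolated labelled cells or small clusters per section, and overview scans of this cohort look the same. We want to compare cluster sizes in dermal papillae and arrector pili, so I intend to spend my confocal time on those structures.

Would that plan miss much of the label? It would after efficient induction, when Lrig1-CreER also marks many dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat layer. A low dose would not settle the matter, but the pilot and the overview scans show that our labelling really is sparse. Under those conditions, the label falls mainly in arrector pili and dermal papilla. I will image those two structures as intended, count the cells in each cluster and summarise the sizes for each mouse.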